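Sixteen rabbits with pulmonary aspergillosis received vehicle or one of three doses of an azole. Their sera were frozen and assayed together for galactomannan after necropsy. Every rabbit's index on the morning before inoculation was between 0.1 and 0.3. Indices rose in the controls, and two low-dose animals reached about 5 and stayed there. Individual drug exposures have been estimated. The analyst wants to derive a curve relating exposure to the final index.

Below saturation, a reading is roughly background plus infection signal. Persistently high background, which some uninfected rabbits have, mimics treatment failure and is the reason to read baselines before allocation. Here every rabbit started below 0.5, so the rises can be attributed to infection. Keep all sixteen, including both poor responders.

Let E0 be the untreated response. Suppose exposure X achieves a fraction X^H/(X50^H + X^H) of the maximal reduction Emax, with half-maximal exposure X50 and slope H. Subtracting that reduction gives E = E0 − Emax × X^H/(X50^H + X^H). Fit this as usual.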